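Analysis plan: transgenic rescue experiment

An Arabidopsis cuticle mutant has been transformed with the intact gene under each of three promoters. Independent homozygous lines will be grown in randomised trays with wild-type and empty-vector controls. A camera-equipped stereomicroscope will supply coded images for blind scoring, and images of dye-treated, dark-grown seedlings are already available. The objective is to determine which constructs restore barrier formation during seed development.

Seedling permeability reflects events both before and after germination, so a construct could rescue embryos yet leave seedlings leaky. Our primary outcome will therefore be the fraction of dissected, undamaged embryos stained after one minute in 0.05% toluidine blue with 0.4% Tween 20 and five rinses.

Only fully expanded, undried embryos will qualify, because normal dye exclusion starts around mid torpedo, lagging behind visible cuticle continuity. A wild-type time course will fix the harvest age, with stage verified for every line. Rescue will be assessed only if empty-vector embryos leak and wild-type embryos remain largely unstained.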